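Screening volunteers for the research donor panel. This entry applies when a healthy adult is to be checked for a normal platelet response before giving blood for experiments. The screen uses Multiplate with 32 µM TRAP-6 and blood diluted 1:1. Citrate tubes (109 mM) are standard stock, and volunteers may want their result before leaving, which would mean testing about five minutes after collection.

1. Choose hirudin tubes with plain saline when available. They give the highest responses and dip only about 10% at five minutes. Use hirudin-specific limits, and count platelets in EDTA because they clump in hirudin.
2. Hold citrate tubes for 30 to 120 minutes, then dilute with 154 mM NaCl containing 3 mM CaCl₂. In this window, calcium adds about 20 units over saline.
3. If citrate must be run at five minutes, use plain 154 mM NaCl and its own reference range. Calcium gives about 20 units less at that point and could make a normal volunteer look unresponsive. The larger saline signal has not been shown to classify people more accurately.
4. Verify step 3 locally, since handling might contribute to the reversal. Split one tube from each of five or six donors and run both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. Keep calcium if it leads both times.
5. Before excluding anyone for a low early citrate result, repeat the test as in step 2.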